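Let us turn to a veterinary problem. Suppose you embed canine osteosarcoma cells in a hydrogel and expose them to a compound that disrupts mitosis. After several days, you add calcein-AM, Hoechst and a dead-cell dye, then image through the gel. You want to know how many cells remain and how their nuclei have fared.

Begin by deciding what counts as a cell. Draw objects from calcein alone, add the dead cells, and only then look inside for DNA. Report what fraction of all cells have fragmented nuclei and what fraction show none. Why this order? Some treatments leave cells Hoechst-negative without making them positive for the death dye, so a nuclear counter never sees them. With high-dose FDI-6, that can be about half. We cannot assume that figure for your compound, so inspect treated bodies first. An undetectable nucleus is itself an outcome.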